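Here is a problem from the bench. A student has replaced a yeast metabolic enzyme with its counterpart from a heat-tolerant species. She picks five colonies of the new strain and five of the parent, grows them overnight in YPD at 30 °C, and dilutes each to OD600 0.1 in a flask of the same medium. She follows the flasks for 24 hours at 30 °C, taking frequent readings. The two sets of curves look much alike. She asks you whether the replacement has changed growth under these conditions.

Your first instinct is probably to fit the curves and compare the two strains, and here that instinct is right.

You may hesitate because the enzyme comes from a heat-tolerant organism. Recall when one growth curve misleads us. Cells are raised at their normal temperature and then moved close to their upper limit, and for a day or two a better strain may look just like its parent. The suggested reason, which has not been tested, is that both are still working with enzymes and lipids made before the move. That is when we passage them in the heat for about a week, returning to OD600 0.1 daily, and compare the densities after they settle.

Now look at her temperatures. The cells were raised at 30 °C and measured at 30 °C. What they inherited was made at the very temperature she is asking about, so there is no temperature history to dilute out.

Let us do the analysis, then. First, subtract the medium blank and make sure that dense samples were diluted into the photometer's linear range. Second, plot the natural logarithm of OD600 against time for each flask. Third, choose the straight portion by the same rule for all ten flasks and fit a line. Its slope is the specific growth rate, and ln 2 divided by that slope is the doubling time. Fourth, compare the five rates from each strain with a two-sided Welch's t-test, counting each flask once. Fifth, report the difference with its 95 percent confidence interval, so that we can see how large a change remains possible. She can treat the 24-hour densities the same way if those matter to her.

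If the interval is narrow and includes zero, she can say that the replacement has little or no effect on growth rate in YPD at 30 °C. The data she already has are the right data for her question.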